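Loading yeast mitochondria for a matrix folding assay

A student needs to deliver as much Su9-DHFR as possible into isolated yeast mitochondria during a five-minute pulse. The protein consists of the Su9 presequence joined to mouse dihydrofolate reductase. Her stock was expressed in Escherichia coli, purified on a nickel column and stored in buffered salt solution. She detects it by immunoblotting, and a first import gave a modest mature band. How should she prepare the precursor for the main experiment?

She should try the usual treatment, which is to unfold the precursor in urea. Folded DHFR must open before it can cross the membranes, and unfolding it beforehand removes that delay.

There is reason to avoid this treatment when a precursor with a strong presequence, such as Su9 or Oxa1, has been translated in reticulocyte lysate. Precipitation and denaturation can then lower import, probably by removing targeting factors supplied by the lysate. This stock, however, was purified from bacteria. It has never met those factors and has none to lose, so she can proceed as follows.

1. Precipitate the protein with ammonium sulfate, drain the pellet thoroughly and dissolve it in buffered, freshly prepared 8 M urea. Keep it concentrated so that little urea enters the reaction.
2. Prewarm 50 µg of mitochondria per sample for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH. Include a sample whose membrane potential has been dissipated.
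3. Add the precursor last, diluting it about fiftyfold or more, and mix at once. Unfolded protein left in buffer can refold or aggregate.
4. After five minutes, dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
5. Digest external protein with 100 µg/ml proteinase K for 30 minutes on ice. Stop the protease with PMSF, pellet the mitochondria and blot them beside a known fraction of the input.
6. Subtract any matching signal in the sample without potential, since folded DHFR can resist protease outside mitochondria. Divide the protected mature signal by the total input signal to obtain efficiency. An immunoblot needs no methionine correction.

An equal portion of untreated stock, run alongside, will confirm whether unfolding increases the absolute protected signal. She can then titrate precursor and mitochondria until loading reaches a plateau.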